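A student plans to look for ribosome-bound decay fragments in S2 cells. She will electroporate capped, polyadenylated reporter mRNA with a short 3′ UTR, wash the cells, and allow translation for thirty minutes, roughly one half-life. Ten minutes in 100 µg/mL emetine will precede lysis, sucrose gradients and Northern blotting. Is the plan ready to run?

Ribosome runoff during handling is the obvious concern, but emetine arrests elongation irreversibly. A subtler issue is that she seeks transient intermediates against a background of their precursor. When a precursor is continually topped up, it can swamp them. For this reason, a short-lived reporter expressed from a gene calls for about one half-life without transcription before ribosomes are frozen.

That problem requires a source of new transcripts, and these cells have no reporter gene. They receive one dose of RNA, which then decays without replacement. By the time emetine goes in, the population has already aged as it would during a shutoff, and a transcription inhibitor would have no reporter synthesis to stop.

She can proceed as written, fractionating on 15–40% sucrose and probing separately for each end of the coding region. Shortened polysomal species detected only by the 3′ probe would support 5′-to-3′ decay behind ribosomes.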